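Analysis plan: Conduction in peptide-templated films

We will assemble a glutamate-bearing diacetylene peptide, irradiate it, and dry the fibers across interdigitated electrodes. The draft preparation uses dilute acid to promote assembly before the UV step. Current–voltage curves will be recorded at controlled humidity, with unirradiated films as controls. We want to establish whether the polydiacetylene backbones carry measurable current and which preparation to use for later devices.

We will fix the irradiation pH before interpreting any current. A poorly conducting film might simply contain little polymer, and promoting assembly does not ensure reaction. One glutamate-bearing diacetylene amphiphile is known to polymerize best at pH 7, with a clear drop at pH 5 and almost no reaction at pH 9. Our sequence may differ, so neutrality will be the default and acid a candidate.

Four 5 mM samples will be prepared: pH 5, pH 7, pH 9, and pH 7 with any salt required for deposition. Each will receive the same 15-minute exposure. The screening outcome will be the rise in absorbance integrated over 400–700 nm. Cloudiness in any sample will trigger a repeat with all samples equally diluted.

If salt-free pH 7 leads, we will retain it and try adding salt after exposure. Other conditions will qualify by showing a clear rise at least as great.

Absorbance does not measure transport, so qualifying preparations will be tested on electrodes. We will adopt the one with the largest reproducible increase in conductance over its unirradiated control.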